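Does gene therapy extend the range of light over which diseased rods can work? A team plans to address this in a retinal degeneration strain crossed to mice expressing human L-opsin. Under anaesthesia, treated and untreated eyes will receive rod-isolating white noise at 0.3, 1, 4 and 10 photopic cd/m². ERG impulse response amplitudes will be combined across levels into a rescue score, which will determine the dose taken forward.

Begin with what each amplitude represents. Let s(t) be rod excitation contrast, with zero mean. To a linear approximation, the voltage is

v(t) = Σ h(τ)s(t − τ) + n(t),

where the sum runs over lags τ, h is the impulse response and n is noise. Successive white noise values are uncorrelated, so multiplying by the delayed stimulus and averaging leaves

h(τ) ≈ mean[v(t)s(t − τ)] / var(s).

This recovers whatever follows the stimulus linearly, without identifying the cells responsible. Moreover, maximum minus minimum is identical for h and −h, so a score built from it rewards either polarity.

That matters because anaesthetized mice of the parent L-opsin line give an upside-down, cone-like response to rod stimuli at roughly 2.5 to 10 cd/m². Counting it could misstate rescue. The outcome varies by laboratory, and a degenerating cross may behave differently, so the score needs these steps.

1. In a few treated and untreated eyes, record rod-isolating and cone-isolating responses twice at 0.3 and 10 cd/m², matching mean luminance and chromaticity between stimuli.

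2. Calculate signed h from each targeted pigment's excitation. Apply the same calculation to steady-background recordings to see what noise alone produces.

3. Judge repeatability and detection on h itself, since averaging can recover a signal invisible in the raw voltage.

4. If a reversal repeats above noise, use the intermediate levels to find its onset. A reasonable way to attempt classification is to correlate each trace with a clear dim rod response and with the negated cone response at its own luminance. Keep the sign of r, since squaring erases polarity.

5. Label responses at noise undetectable. One defensible treatment of reversed traces is a separate figure for each dose, with no mechanism attached.

Choose the dose on the recovery of repeatable, normally shaped rod responses, comparing all groups at the same levels and leaving inverted levels out of the score.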